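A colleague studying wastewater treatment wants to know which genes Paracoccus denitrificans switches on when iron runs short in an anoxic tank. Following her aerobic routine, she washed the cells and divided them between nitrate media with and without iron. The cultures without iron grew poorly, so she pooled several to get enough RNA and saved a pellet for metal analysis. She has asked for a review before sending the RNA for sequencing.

The sequencing should wait, because neither poor growth nor an iron-poor pellet shows a starvation response. When P. aeruginosa respires nitrate, iron omission nearly arrests it while hardly raising its markers PrrF and pvdS. Supplying iron together with calprotectin, a protein that binds Fe(II), allows growth and strong induction. The likely but unproven reason is that nitrate respiration needs so much iron that deprived cells cannot respond, whereas calprotectin leaves some obtainable. Harsher depletion is unlikely to help.

Findings are mixed between labs and may not carry over to Paracoccus, so she should test this alongside omission:

1. Prepare defined medium with 10 mM nitrate, 5 µM Fe(II), 6 µM zinc, 0.3 µM manganese, and 0.1 µM each of copper and nickel. Include 1 mM calcium for tight metal binding.
2. Exchange calprotectin into 20 mM Tris, 100 mM NaCl, pH 8.0. Divide A280 by 18,450 to get heterodimer molarity for a 1 cm path.
3. Set up 0, 10, and 20 µM protein, with equal buffer volumes, in stoppered, acid-washed glass vials purged of oxygen.
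4. Inoculate at OD600 0.05 from a metal-replete preculture. The P. aeruginosa conditions are about 8 hours at 37°C, so adapt the time and temperature to this organism.
5. Count viable cells at inoculation and harvest, and assay the organism's own iron-uptake transcripts in place of PrrF, feoB, and phuR. Select the lowest dose that induces them while counts rise.
6. Confirm anaerobiosis through raised nirS relative to an aerobic culture.
7. Track zinc and manganese uptake genes. Calprotectin binds those metals and nickel, so some changes will not reflect iron.

She should sequence the condition that gives both growth and induction, with its control, even if total cellular iron has not clearly fallen.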